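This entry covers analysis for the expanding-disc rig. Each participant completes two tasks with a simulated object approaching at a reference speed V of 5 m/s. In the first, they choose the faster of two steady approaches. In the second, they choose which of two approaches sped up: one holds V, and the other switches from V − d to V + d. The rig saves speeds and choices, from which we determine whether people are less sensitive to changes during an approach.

1. Fit change-task accuracy against d, and report (v_end − V)/V. This choice matters most, because participants can succeed by comparing start or end speeds, which differ between approaches by only d. Using 2d doubles the threshold, and dividing that by the starting speed turns a Weber fraction of 0.20 into 0.50.
2. Fit the steady task against Δ = v_test − V, and report Δ/V. Use the same accuracy criterion and simulated world speeds in both tasks, since retinal speeds are on a different scale.
3. Estimate d/Δ within participants, with a confidence interval. With equal, independent Gaussian noise on each speed estimate, comparing endings predicts 1 and comparing changes predicts 0.71. A ratio reliably above 1 suggests a real cost.
4. Interleave equal-speed catch trials in the steady task, with one approach lasting longer. Test choices binomially against 50%. Favouring the longer approach suggests reliance on distance, and avoiding it suggests duration.
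5. Label full-step thresholds as secondary, because a deficit found only there does not establish poorer sensitivity. Evidence about actual strategies is modest, so matching thresholds do not prove one.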